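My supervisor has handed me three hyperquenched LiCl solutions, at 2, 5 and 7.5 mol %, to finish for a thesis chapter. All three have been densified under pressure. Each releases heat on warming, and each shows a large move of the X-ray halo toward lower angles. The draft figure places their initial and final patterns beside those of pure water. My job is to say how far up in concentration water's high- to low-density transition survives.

These compositions straddle the range, roughly 4 to 6 mol %, where hyperquenched LiCl seems to stop behaving like water. Beyond it, the glass can gain mobility near 140 K and lose its densification, giving heat and a halo shift without a polyamorphic transition. The draft figure cannot distinguish those outcomes, so I need the following work.

1. I will add pure water and a concentrated reference. To expose the dense state's glass transition, I will pressure-anneal by warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching.

2. I will scan each at 30 K/min until just past the first exotherm, avoiding crystallization. After 30 minutes near 128 K, I will cool and rescan.

3. I will magnify both traces, since this comparison matters most. Polyamorphism should give a glass transition near 120 K, a spike and the exotherm, followed by a feeble rescan transition at 128–136 K. Relaxation should give a step about ten times larger, near 140–142 K in both scans, like the concentrated reference. Polyamorphic samples made by pressure-amorphizing frozen solutions can also have a large 140 K rescan step, so I must establish whether the first scan's lower transition is gone.

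4. I will vary the heating rate q from 10 to 50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. An activation energy E around 20–40 kJ/mol is water-like, while 60–90 kJ/mol suggests solute control.

5. I will take diffraction patterns every 2 K, looking for coexisting halos or a smooth drift across about 10 K. Salt nearly doubles halo widths, so apparent drift counts only if calorimetry agrees.

Where relaxation wins, I will write that the glass relaxes continuously toward its ambient-pressure structure and avoid calling it low-density amorphous ice, though a hidden sharp component remains possible. The boundary has thin support and laboratories disagree, so I must locate it in our own samples.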